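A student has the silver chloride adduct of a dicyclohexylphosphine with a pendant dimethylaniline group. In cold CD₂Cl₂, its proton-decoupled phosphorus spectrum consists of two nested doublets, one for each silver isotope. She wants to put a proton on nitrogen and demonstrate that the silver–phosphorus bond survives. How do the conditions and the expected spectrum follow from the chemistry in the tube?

Triflic acid is the natural first choice, but phosphorus competes for the proton whenever silver dissociates. Precipitation removes AgCl, pulling that equilibrium toward phosphonium even when cold. Retention therefore requires stabilizing dissolved silver, which extra chloride apparently does:

complex + HCl → ammonium dichloroargentate zwitterion.

Hence, add one equivalent of HCl at dry ice temperature. Because silver has spin ½, retention predicts a ³¹P doublet despite proton decoupling. Broadening can conceal it at −70 °C, so warm to between −60 and −50 °C, stopping before decomposition. This rests on one ligand, so check stability with repeat spectra.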